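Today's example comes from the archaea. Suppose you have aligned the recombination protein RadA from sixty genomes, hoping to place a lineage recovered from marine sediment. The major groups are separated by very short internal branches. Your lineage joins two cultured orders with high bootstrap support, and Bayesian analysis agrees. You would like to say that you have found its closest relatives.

Most people would first confirm that the three groups have no long branches, then delete the fastest taxa and rerun. But an artificial group can pass both checks. When faster lineages attract one another, the slow ones are left together, sharing residues they simply never lost. This is short-branch exclusion, and even a roughly twofold difference in branch length may be enough.

So you need a divergence ranking that does not depend on your tree. Begin with a chi-square test of each sequence's composition against the mean. Passing speaks only to compositional bias.

Next, find columns where all but one or two sequences agree, and tally each sequence's unique changes. Score two in a column only when they are clearly independent.

Then make 100 random sequences as long as the alignment, using average amino acid frequencies. Add one at a time, run parsimony with 20 random addition orders, and note where it lands, group stems included. These sequences tend to join divergent branches.

Now comes the step that matters most. Remove every sequence or group drawing at least 5% of them, and go again, because the worst branches conceal the moderate ones. Expect about four rounds. With few taxa left, chance alone approaches 5%, so use ranks.

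Close relatives also hide each other's divergence. Redo both measures with only the slowest member of each surviving lineage, counting single unique changes and keeping a few outsiders to identify conserved columns. Reestimate likelihood branch lengths and compare tips with internodes. Map known functional differences too, since shared constraints can unite unrelated proteins.

Could you have guessed your clade from the ranking or from function? If so, call it indistinguishable from artifact, especially if its sister is the next slowest lineage. If it cuts across both and withstands model and sampling changes, accept it provisionally. Either way, consult other genes and shared indels. Slow lineages can be true relatives, the cutoff is a rule of thumb, and this approach rests mainly on one protein, without validation by simulation.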